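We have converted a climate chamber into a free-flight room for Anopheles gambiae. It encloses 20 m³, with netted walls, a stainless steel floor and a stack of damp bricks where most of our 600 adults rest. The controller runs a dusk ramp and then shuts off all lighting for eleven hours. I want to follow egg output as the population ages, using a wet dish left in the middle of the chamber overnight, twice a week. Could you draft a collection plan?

The most important change is to keep a dim lamp aimed at the dish all night and to move the dish beside the bricks. In a large, dark enclosure with a reflective floor, these females often lay on the floor, probably because the metal resembles water and the dish is hard to find. You could mistake those missing eggs for low fecundity. Your dusk ramp will not solve this, because it does not single out the dish.

1. Two to three days after the blood meal, put a soaked sponge in a Petri dish about 16 cm across and cover it with filter paper. You need no open water.
2. Mark and clean several floor patches of known area.
3. Before dusk, set the dish next to the bricks, within reach of the door if possible.
4. Direct a cool lamp at it, using the faintest light that visibly picks it out and limiting spill onto the steel. Keep the normal chamber cycle, but power the lamp from a socket the controller cannot switch off.
5. In the morning, remove the dish, turn off the lamp and count the eggs on the paper and in the patches.
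6. Estimate floor eggs as patch eggs × total floor area ÷ sampled area. The capture fraction is dish eggs ÷ (dish eggs + floor eggs).
7. Check hatching in about 200 eggs after three days. An established colony can reach about 85–90%.

Before starting the ageing series, alternate lamp settings, including none, across comparable collections, and adopt the dimmest that gives a high capture fraction. This check matters because the advice rests on limited practical experience, with no established brightness or colour. If your experiment requires true darkness, validate the lamp first or try a matte floor covering, although the two have not been compared.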